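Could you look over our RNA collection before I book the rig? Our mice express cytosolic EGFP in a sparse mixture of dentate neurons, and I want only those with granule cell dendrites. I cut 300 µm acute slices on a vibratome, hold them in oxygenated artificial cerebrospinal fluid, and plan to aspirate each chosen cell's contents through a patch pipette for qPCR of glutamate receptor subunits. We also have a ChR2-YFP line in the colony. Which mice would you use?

Use your EGFP mice and harvest as planned. Soluble fluorescence is lost when unfixed sections are frozen, thawed and air-dried, apparently because damaged membranes let the protein out. For laser capture from such sections, ChR2-YFP would preserve dendritic outlines, while fresh embedding and keeping sections frozen until rapid dehydration might let EGFP mark somata. Your slices are alive and never frozen, so healthy cells hold their EGFP.

1. Let the slices recover, and keep them perfused with oxygenated solution on the rig.
2. Choose healthy green cells below the damaged cut surface, and follow their dendrites into the molecular layer.
3. Photograph each cell before breaking in, since the pipette solution will dilute its fluorescence.
4. Patch with RNase-free internal solution, aspirate gently, and expel the contents straight into cold lysis buffer.
5. Reverse-transcribe and preamplify with a single-cell kit. Include controls without reverse transcriptase and mock harvests in which the pipette enters the slice without patching a cell.
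6. Confirm granule cell identity with Prox1 before interpreting the receptor transcripts.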